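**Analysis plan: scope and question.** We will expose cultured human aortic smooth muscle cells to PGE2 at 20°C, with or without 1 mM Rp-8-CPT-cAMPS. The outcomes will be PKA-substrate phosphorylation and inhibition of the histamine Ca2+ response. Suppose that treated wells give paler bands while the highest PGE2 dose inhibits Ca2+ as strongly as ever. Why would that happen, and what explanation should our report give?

**Interpretation and analysis.** This is how these cells respond: phosphorylation partly falls, maximal inhibition persists, and sensitivity drops about threefold. The cause remains unresolved. PGE2 may supply enough local cAMP to saturate the relevant PKA and partly outcompete the antagonist. Alternatively, Ca2+ control may require less PKA activity than the blotted proteins do. Our measurements cannot distinguish these possibilities.

Because top-dose comparisons miss sensitivity changes, we will fit entire concentration curves. We will report band intensity, maximal inhibition and fold shift, 10^(control pIC50 − treated pIC50), as three separate outcomes, without assigning a mechanism.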